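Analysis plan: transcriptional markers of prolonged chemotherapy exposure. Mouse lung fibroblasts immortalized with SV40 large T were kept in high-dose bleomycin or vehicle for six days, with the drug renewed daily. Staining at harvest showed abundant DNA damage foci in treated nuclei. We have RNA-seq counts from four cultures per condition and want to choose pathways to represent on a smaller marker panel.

We will keep p53 among the candidates and predict induction of its targets. Large T restrains the protein but leaves the gene, so strong, lasting damage can still activate the pathway. Treating this line as p53-null could discard leading markers.

We will rank genes by the treated-versus-vehicle statistic, test Hallmark p53 enrichment, and check that Mdm2 and Gdf15 agree with Cdkn1a, which can rise independently of p53. Because our prediction extends limited evidence from telomere uncapping, quantitative PCR against vehicle controls will settle direction and magnitude before we choose markers.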